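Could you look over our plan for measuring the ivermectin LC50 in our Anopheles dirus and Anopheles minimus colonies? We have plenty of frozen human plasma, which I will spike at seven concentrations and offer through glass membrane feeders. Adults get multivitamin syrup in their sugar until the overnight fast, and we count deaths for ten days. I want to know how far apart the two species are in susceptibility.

Spike fresh whole blood instead. At the same ivermectin concentration, plasma kills fewer An. dirus but more An. minimus, so it would distort your comparison while the drug-free controls looked normal. No shared correction can fix opposite biases.

Also restrict vitamins to the first 48 hours after emergence, using 5% syrup with 5% sucrose, then give 10% sucrose alone. Your present diet can inflate the An. dirus LC50 by roughly two thirds. Brief supplementation avoids most of that and appears to help control survival. The evidence is limited, so include a sucrose-only group.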